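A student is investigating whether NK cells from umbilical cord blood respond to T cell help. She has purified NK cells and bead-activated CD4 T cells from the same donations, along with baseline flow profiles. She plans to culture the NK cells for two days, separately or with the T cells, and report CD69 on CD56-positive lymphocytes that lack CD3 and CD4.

**1. Which cells might her analysis miss?**

It can miss true NK cells that have gained CD3 or low CD4 staining in the shared wells. These probably interacted with T cells, so omitting them may make the response look weaker.

**2. How should she identify NK cells instead?**

She should tag them before they meet T cells. Having verified purity, she applies 5 µM CFSE for 10–15 minutes at room temperature, quenches, washes and splits the batch between conditions. She harvests with EDTA and pipetting, selects live CFSE-positive singlets and confirms CD56, without rejecting CD3-positive or CD4-dim events. Unlabelled T cells alone should barely register in this gate.

**3. How can she tell whether it matters in cord blood?**

The evidence is limited and may not carry over, so she should overlay her original gate on each donor's labelled cells. If it rejects a fraction f, its error equals f × [P(retained) − P(excluded)], with P being each group's CD69-positive percentage. A negative answer means the original gate underestimates activation by that many percentage points.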